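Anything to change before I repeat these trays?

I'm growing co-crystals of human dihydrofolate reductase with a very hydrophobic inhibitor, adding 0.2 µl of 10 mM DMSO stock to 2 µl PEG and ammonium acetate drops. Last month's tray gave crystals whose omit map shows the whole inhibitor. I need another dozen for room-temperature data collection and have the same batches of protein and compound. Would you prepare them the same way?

Yes, repeat what you did. The stock solvent needs changing when a hydrophobic compound crashes out as its DMSO is diluted, leaving so much precipitate that crystals of the complex cannot grow. Your omit map shows that these drops already grow crystals and deliver enough inhibitor to bind. A different vehicle would only disturb a working condition. Keep the DMSO stock, volumes and reservoir, set enough replicate drops to have spares, and check the ligand density again in the room-temperature data.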